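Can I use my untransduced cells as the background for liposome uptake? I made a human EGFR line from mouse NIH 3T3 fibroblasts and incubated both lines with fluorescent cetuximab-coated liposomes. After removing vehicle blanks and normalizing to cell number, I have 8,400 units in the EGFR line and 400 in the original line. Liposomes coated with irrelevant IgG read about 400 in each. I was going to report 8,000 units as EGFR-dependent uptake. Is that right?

Your host cells come from a mouse, and cetuximab does not recognize mouse EGFR. Your subtraction is therefore appropriate.

Untransduced cells become a misleading background when the antibody on the particle also binds the host's own version of the receptor. Some of their signal is then targeted uptake, and subtracting it removes too much. That is a possibility with cetuximab in hamster kidney cells, for example, where you would compete with free antibody in both lines to find the background. Whatever mouse EGFR your fibroblasts carry offers these liposomes no such route.

The other requirement is that the two lines have similar nonspecific uptake. Your irrelevant IgG liposomes support this, since they read the same in both. They also match the cetuximab liposomes in the original line, as expected when the antibody has nothing to bind.

Go ahead and report 8,400 − 400 = 8,000 units, or about 95% of the engineered line's signal, as dependent on human EGFR. Calculate the difference separately for each independent experiment and give its mean and spread.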